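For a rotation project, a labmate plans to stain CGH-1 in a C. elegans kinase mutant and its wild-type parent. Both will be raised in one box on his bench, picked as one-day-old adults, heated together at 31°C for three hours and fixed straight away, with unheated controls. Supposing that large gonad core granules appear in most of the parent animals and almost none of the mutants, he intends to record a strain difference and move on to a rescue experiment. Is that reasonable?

His reading would be sound. The thing to consider whenever large core granules go missing is how warm the worms were raised. Animals kept at 24°C from hatching seldom form them after this treatment, so a warm-grown strain can look defective next to one grown at 20°C.

Here, though, the two strains come out of a single box, and the conclusion rests on most of the parents forming large granules. Any warmth on the bench reaches both strains alike, and a responding parent shows that it has not shut down the assay. The parent also confirms that the heating, the timing of fixation and the antibody are all adequate. Repeating the work at two rearing temperatures is unnecessary for the claim he wants to make.

He should score coded slides in the ordinary way, separating large granules from small ones and cores from oocytes. Given the supposed result, he should record the strain difference and proceed to the rescue, which will test whether the kinase mutation is responsible.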